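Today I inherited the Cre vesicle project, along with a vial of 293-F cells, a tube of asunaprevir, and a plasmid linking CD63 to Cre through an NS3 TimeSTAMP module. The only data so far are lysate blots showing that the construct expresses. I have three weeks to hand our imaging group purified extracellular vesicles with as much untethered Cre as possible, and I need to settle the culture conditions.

My instinct is to inhibit during loading and wash afterward, but that would leave nearly all the Cre tethered, and days in the incubator would not free it. I need cleavage to happen before isolation. I'll therefore culture without asunaprevir, since cutting seems slow enough to allow sorting, and harvest around 48 hours. One small flask gets 3 µM as my uncut reference. The supporting evidence is thin, so I'll compare free Cre per particle on my own blot. If I need more, I'll try a DnaB mini-intein linker.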